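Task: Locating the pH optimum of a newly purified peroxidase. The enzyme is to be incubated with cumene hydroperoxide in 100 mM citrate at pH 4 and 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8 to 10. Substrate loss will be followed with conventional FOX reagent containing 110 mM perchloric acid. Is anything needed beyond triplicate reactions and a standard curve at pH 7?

Yes, the response needs checking in every condition. With this reagent, equal hydroperoxide concentrations give signals that differ about 1.5-fold across the Tris range, although citrate reads alike at pH 4 and 5. One curve tends to flatter the higher pH values within a buffer and can displace the optimum. Triplicates share this error. Adding acid does not cure it either, since at 440 mM the signal in Tris roughly doubles between pH 8 and 10.

To detect the problem, freshly dilute cumene hydroperoxide to an identical concentration in all seven conditions, in triplicate. Aim well above the blank but inside the linear range. Use one batch of reagent, subtract each condition's blank, and compare with pH 7.

If the signals agree within acceptable error, keep the shared curve for those conditions. If they do not, start by trying individual curves, made with the same buffer batch and strength as each reaction. Fit their linear portions, convert each sample with its own curve, and locate the optimum from the resulting rates.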